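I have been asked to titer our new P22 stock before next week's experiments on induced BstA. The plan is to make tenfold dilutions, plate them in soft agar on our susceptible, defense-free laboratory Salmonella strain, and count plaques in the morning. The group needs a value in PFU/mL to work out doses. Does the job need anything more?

A plaque forms where one infectious particle starts a spreading infection, so the count gives infectious particles per volume. I would want more than plates if I were scoring protection by induced BstA, which in laboratory enteric hosts often looks stronger by phage multiplication in broth than by spotting. But my lawn has no defense, and I am measuring no protection. Plaque-forming units are exactly what the group wants. I will count plates with well-separated plaques, divide by the milliliters plated and the fractional dilution, and label the stock with that titer.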